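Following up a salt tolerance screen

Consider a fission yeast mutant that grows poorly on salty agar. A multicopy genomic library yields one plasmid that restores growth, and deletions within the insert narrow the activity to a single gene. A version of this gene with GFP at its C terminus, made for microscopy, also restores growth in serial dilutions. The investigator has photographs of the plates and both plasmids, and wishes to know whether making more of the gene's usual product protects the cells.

Genomic fragments are cut without regard to gene boundaries. When a cut removes a stop codon, ribosomes continue into vector sequence and attach foreign residues to the protein. GFP is a foreign extension too. The two plasmids may therefore agree simply because each changes the protein's end, while the natural protein gives no protection at all. Empty vector, immunoblot, and premature stop controls leave that possibility open.

Begin by sequencing both insert–vector junctions and locating the gene's own start and stop codons. Where the frame runs into the vector, translate it to the first stop and list the residues removed and added. A protein missing only its last few residues still counts as a mutant.

The decisive experiment uses the entire gene without a tag. Amplify it from wild-type genomic DNA, including its promoter and 3′ UTR, and place it in the library vector. Spot it alongside the library clone, the GFP fusion, and empty vector on shared plates, since the medium can influence suppression. Similar rescue supports a dosage effect.

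Failure is no reason to discard the gene. Reconstruct the precise library allele, and test it beside the complete protein bearing an unrelated tail, holding the promoter and 3′ UTR constant. Rescue by both means that the terminus must change but no particular tail is needed. Rescue by the library allele alone calls for separate tests of the deletion and the extension. An inactive reconstruction directs attention to the remaining insert and any missing regulatory sequences.

For an enzyme, introduce known inactivating substitutions into a working construct and the original clone. If protection disappears while protein abundance holds, catalysis is also needed. The final report should name the exact active allele.

Evidence for this complication is limited and qualitative, and its frequency and mechanism are unknown. Some clipped genes work equally well intact, so each needs its own comparison. A gene lying wholly inside the insert escapes vector fusion, but its tagged derivative still requires an untagged control.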